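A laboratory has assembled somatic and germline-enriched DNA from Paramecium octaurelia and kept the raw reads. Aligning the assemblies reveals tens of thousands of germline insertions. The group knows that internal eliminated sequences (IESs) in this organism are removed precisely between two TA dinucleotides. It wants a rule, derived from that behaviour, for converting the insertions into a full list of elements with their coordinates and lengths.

These data arise because each excision removes an interior and one bounding TA. With flanks L and R and interior x, germline L–TA–x–TA–R becomes L–TA–R. This justifies testing one deletion first.

Now place two elements around a retained spacer s. Germline L–TA–x–TA–s–TA–y–TA–R becomes L–TA–s–TA–R. If s is too short to anchor, the aligner reports one insertion of net length N = (|x| + 2) + (|y| + 2).

Cutting between the outermost TAs predicts L–TA–R, which is |s| + 2 bases too short. The single-deletion rule therefore rejects both elements.

The remedy follows because TA–s–TA occurs in both genomes. Collect rejected insertions, and locally reassemble unexplained clusters of read-alignment ends. Read TA–s–TA from each somatic junction, allowing |s| from one to the aligner's resolving distance, and find it inside the germline segment. Accept two TA-bounded IESs when each reaches about 26 bp counting one TA, their lengths sum to N, and their removal restores the somatic sequence exactly.

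This rule is unbenchmarked and chance matches occur, so flag ambiguous solutions, check spanning reads, and sequence some sites from independent DNA.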